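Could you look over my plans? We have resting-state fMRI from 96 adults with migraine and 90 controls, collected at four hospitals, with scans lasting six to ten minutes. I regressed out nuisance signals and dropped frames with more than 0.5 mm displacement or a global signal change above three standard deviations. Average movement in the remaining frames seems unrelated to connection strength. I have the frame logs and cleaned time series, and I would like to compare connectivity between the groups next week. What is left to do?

First find out whether connectivity depends on how much data each person lost. Your motion average leaves out the worst movements and does not count frames dropped for signal jumps. Someone who lost a third of their scan can look ordinary on that average and still have noisier or biased connectivity.

1. Tabulate three measures per person: mean displacement over retained frames, number of scrubbed frames, and proportion retained. The last two are what your check is missing.

2. Choose 1,000 random grey matter voxels, the same for everyone, and compute connectivity for every pair. Correlate each connection with each measure across people. Do this QC-FC analysis within each hospital, since site differences can confound pooled correlations.

3. Shuffle each measure among that hospital's participants repeatedly and recompute the correlations to obtain a null distribution. Calculate the area shared by the observed and null densities. Aim for more than 95% on all three measures. A pass on motion cannot offset a failure on data loss.

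4. If anything fails, reconsider the denoising and inspect each person's connectivity histogram, which should peak near zero with a slightly positive mean. Exclude corrupted images, unfixable normalisation failures and extreme outliers. Using your sample's quartiles and interquartile range (IQR), extreme means proportion retained below Q1 − 3 × IQR or motion above Q3 + 3 × IQR. Judge loss by proportion, because counts would penalise your ten-minute scans.

5. Repeat all three checks. If one still falls short, consider removing people one at a time, lowest proportion retained first, and stop when all pass. If this takes many exclusions, change the denoising instead.

6. Fix these decisions before comparing migraine with controls, and report every overlap before and after exclusions.

The 95% cutoff is a convention with limited evidence behind it, and a pass reached by excluding people is partly tuned to the check. Passing suggests little widespread linear association with these measures, but does not clear every connection.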